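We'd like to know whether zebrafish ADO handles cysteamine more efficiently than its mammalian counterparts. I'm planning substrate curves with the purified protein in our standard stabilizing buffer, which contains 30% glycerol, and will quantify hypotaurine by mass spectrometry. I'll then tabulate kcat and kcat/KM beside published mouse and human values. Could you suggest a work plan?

Settle the solvent first, or you risk reporting a buffer effect as a species difference. Glycerol accelerates cysteamine oxidation by mouse ADO, perhaps by favoring productive substrate binding. Efficiency roughly doubles at 25% and rises about sevenfold at 55%, where the saturated rate is up about 2.5-fold. Whether your fish enzyme follows suit is something to measure.

1. Find the final glycerol content behind each published value, including enzyme stock carryover. Ask the authors where necessary.

2. Exchange some of your protein into glycerol-free buffer. Avoid replacing the stabilizer with sucrose, PEG-200 or bovine serum albumin, as these inhibit the mouse enzyme.

3. Collect triplicate initial rates at 0%, 30% and 55% glycerol, with both low and saturating cysteamine. Give each level its own enzyme-free blanks and hypotaurine standards.

4. If glycerol raises the rate beyond the scatter, reserve the best level for work that needs maximum activity.

For the species table, run your curves at each source's glycerol content, pH and temperature, and compare only the matched values.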